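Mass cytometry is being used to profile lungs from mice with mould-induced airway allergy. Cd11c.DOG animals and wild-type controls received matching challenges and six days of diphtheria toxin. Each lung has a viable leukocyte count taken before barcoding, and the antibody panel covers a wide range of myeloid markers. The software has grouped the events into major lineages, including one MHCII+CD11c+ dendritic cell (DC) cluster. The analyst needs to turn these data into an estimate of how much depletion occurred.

Begin with what a cluster count represents. For any population in one mouse:

N = (population events / viable leukocyte events) × viable leukocytes per lung.

The DC cluster holds two conventional types, cDC1 and cDC2, along with inflammatory DCs (I) and unclassified cells (U). Writing Δ for the transgenic mean minus the control mean gives:

ΔDC = ΔcDC1 + ΔcDC2 + ΔI + ΔU.

Each count reflects arrivals as well as deaths over six days. Conventional DCs decline, yet inflammatory DCs can finish above control levels, possibly through precursor recruitment, although that is untested. When their gain matches the conventional loss, ΔDC is about zero despite effective depletion. Restricting attention to CD11b+ DCs does not help, because that group contains both cDC2s and I. This arithmetic holds for metal tags just as for fluorescence.

It follows that the terms must be measured individually.

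1. Identify macrophages by their combined phenotype. Removing all CD64+ events would erase I.
2. Subcluster into XCR1+ cDC1s, CD11b+ CD26-high cDC2s and CD11b+ CD26-low CD64+ inflammatory DCs. Define Mgl2+ cDC2s against inflamed controls, since I can express some Mgl2.
3. Estimate depletion as 1 − (mean transgenic N / mean control N) for cDC1s and Mgl2+ cDC2s. These values answer the question.
4. Display subset numbers and proportions alongside totals, and fill in the sum to see whether gains offset losses.
5. Verify that plasmacytoid DCs and alveolar macrophages fall along with cDC1s. Their survival suggests failure, whereas interstitial macrophages may be spared.

A successful result means altered DC composition with fewer alveolar macrophages, so functional claims need selective models such as Mgl2-DTR. Inspect draining nodes, because waning inflammation can itself reduce lung subsets. Measure type 17 activity by T cell IL-17, since toxin causes neutrophilia in this strain.

The sum always holds, but evidence for full cancellation covers only one strain, model and time point. Measure ΔI before assuming it.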